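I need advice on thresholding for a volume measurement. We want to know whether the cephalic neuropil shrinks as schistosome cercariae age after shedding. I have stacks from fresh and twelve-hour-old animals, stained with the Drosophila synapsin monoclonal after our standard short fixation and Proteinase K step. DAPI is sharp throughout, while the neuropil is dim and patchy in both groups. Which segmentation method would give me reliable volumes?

Repeat the staining before choosing a threshold. Proteinase K reduces synapsin labeling, most likely by digesting the epitope, so your outlines may reflect how much antigen survived. Sharp DAPI says nothing about that. Identical treatment does not guarantee that the error cancels, because the two ages might differ in how readily the enzyme enters.

Process new samples of both ages together, **with no protease**:

1. Combine each suspension vigorously with the same volume of 8% formaldehyde in artificial pond water. Allow 2 hours for fixation.
2. Wash with PBSTx, which is PBS plus 0.3% Triton X-100. Let the larvae settle, or spin for just seconds.
3. Treat for 20 minutes with 1% SDS in PBS. Room temperature is a reasonable choice to keep SDS dissolved.
4. Wash with PBSTx again, then block for roughly 2 hours in 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20 in PBSTx.
5. Leave in primary overnight at 4 °C and wash for more than 2 hours.
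6. Leave in fluorescent secondary (1:400–1:500) overnight at 4 °C, then wash, add DAPI and mount.

Before segmenting, confirm that the fresh animals show neuropil within its rim of nuclei, head cords with commissures, and two tail cords. Bright flame cells in a tubulin co-stain are no substitute, since they survive digestion that often blanks the nerves. Then apply the same imaging settings and threshold rule to both ages.

If you need more signal, try a peroxidase secondary (1:100, 2 hours, room temperature), wash for 2 hours, and develop in fluorescein tyramide (1:50). Amplification can shift apparent boundaries, so treat both groups alike.

The protease effect is known only qualitatively, and there is no correction factor for your existing stacks. Digesting a spare portion of the new batch will show how much it matters in your hands.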